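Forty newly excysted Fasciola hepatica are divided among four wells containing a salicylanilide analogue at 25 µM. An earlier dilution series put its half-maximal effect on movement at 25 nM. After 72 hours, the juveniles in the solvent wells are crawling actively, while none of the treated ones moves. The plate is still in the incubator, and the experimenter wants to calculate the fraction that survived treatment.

Each fluke is moving, alive but still, or dead. Call these counts M, P and D, with total N.

Survival is S = (M + P)/N, but observation supplies only M and the sum P + D. Equating survival with M/N therefore assumes that P = 0. Here M = 0, so S = P/40, which can lie anywhere from zero to one.

The IC50 adds no equation for P, because it also derives from movement. Juveniles can remain paralysed and alive for days at a thousandfold excess like this one. Watching again merely remeasures M.

Separating P from D requires an independent signal. Active enzymes turn fluorescein diacetate green, whereas damaged membranes admit red propidium iodide. Wash the flukes three times in 37°C phosphate-buffered saline, add the dyes at 0.5 and 4 µg/mL respectively, and image after 20 minutes in darkness at 37°C. Provided solvent controls are green and killed controls red, percentage viability is 100 × green-only flukes / flukes examined, with ambiguous individuals listed separately.

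Without that signal, the result is "0 of 40 moving; survival not determined".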